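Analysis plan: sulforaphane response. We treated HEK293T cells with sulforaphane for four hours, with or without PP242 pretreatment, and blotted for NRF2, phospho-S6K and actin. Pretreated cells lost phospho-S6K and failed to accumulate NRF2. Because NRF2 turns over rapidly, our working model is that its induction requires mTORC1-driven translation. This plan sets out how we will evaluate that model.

We will first test whether other ways of inhibiting mTOR reproduce the block. In HEK293T cells, PP242 can prevent induction that survives Torin1, rapamycin and starvation, so rapid turnover does not establish mTORC1 dependence. We will run all four against vehicle, matching PP242 and Torin1 for phospho-S6K and phospho-4E-BP1 suppression, and compare induction (normalized NRF2 with sulforaphane minus without). A block unique to PP242 will be reported as probably off-target, while agreement with Torin1 will prompt genetic confirmation. Evidence is limited and laboratories disagree, so our own comparison will decide.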